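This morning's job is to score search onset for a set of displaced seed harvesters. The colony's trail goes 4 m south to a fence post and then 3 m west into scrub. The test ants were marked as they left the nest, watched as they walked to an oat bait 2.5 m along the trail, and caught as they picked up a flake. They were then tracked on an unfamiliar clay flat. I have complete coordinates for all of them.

The corner at the post makes me pause. Ants that have walked around a bend can reproduce it after displacement, often early and with no scent or landmarks to prompt them. For those ants, I would need post-turn headings before equating a turn with search.

But the bait was at 2.5 m and the post is at 4 m. These workers were watched all the way, and they never reached the corner. Their outward trip was a single southward stretch, and their way home is simply north. No further leg lies between them and the nest, so the ordinary first-turn rule applies.

I'll put the fictive nest 2.5 m north of release. On each track I'll find the earliest change of course above 60° that persists for 20 cm or more, and enter it as search onset. Then I'll tabulate the distance and direction from release to that point, and summarise them with a mean run length, a circular mean heading and their confidence intervals. The write-up should state where the bait sat.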